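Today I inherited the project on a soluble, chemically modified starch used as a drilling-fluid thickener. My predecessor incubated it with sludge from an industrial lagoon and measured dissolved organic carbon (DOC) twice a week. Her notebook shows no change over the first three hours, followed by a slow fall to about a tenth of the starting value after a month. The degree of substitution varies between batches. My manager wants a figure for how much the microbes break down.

First I need oxygen uptake and DOC from the same bottles. Her curve shows only that carbon left solution. Microbes could be releasing substituted fragments that then cling to the solids, long after her three-hour sample.

I will aerate and wash fresh sludge, then use 100 mg/L with 30 mg/L test carbon. Replicate sealed bottles will get pressure sensors, alkali traps and enough air for both thickener and sludge. Blanks, a reference and toxicity controls will run alongside for 28 days, in darkness at 23 °C.

Grams of oxygen consumed equal 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin. Since the formula is uncertain, I will divide blank-corrected uptake by the dose's measured chemical oxygen demand. That percentage is my manager's figure.

I should allow it to fall ten to twenty points short of DOC removal because cells grow. If it is far shorter and below 60%, I will examine the residues. This starch may well pass both ways. Evidence for the overestimate is narrow, so I cannot just discount her number.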